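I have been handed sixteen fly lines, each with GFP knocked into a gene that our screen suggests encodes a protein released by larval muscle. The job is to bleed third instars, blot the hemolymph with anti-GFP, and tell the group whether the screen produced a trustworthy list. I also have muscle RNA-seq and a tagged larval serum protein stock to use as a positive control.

What would an empty lane mean? Tags can disrupt secretion or be cleaved, and background hides scarce proteins, so I might miss half or more of the real ones. That figure rests on little evidence, and a blazing serum protein band won't tell me my own miss rate.

I need at least five established hemolymph proteins with comparable knock-ins, spanning my candidates' abundance, size and processing. I'll process everything identically, adding untagged larvae for background and intracellular GFP larvae for leakage. A detection must be reproducible, of the expected fusion size, absent from untagged larvae and above leakage.

If k of n controls appear, sensitivity is s = k/n and the false-negative rate is 1 − s. Blank controls stay in n, and if all are blank I'll troubleshoot. I'll give s a Wilson interval and compare my confirmations with 16 × s, the yield expected from a perfect list.

I shouldn't assume the RNA-seq predicts which proteins will show. Even a highly transcribed candidate with no band goes down as "not detected, inconclusive."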